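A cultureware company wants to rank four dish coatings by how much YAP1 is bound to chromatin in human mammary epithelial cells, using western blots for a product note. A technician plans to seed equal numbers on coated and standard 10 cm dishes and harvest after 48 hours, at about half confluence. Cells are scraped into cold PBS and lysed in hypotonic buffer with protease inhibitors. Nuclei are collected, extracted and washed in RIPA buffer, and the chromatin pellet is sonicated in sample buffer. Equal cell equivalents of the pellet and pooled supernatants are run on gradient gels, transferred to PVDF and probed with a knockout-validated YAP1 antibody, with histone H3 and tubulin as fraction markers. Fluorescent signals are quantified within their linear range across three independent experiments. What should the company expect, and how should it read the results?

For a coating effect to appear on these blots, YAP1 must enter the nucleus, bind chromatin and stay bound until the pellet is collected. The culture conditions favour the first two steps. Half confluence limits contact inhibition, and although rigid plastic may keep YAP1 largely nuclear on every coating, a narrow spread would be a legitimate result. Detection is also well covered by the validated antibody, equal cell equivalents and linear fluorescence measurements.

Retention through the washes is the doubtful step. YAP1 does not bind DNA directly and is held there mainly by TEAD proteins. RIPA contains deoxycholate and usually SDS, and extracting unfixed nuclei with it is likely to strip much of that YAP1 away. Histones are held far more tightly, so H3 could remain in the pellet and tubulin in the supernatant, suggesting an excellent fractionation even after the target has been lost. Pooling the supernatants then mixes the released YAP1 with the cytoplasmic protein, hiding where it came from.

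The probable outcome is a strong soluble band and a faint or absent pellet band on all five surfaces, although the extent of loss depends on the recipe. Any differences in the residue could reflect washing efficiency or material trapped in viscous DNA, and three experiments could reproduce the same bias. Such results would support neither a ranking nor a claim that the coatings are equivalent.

Softening the washes is tempting, but would an unfixed complex last through even a gentle preparation? Nothing here establishes that. Protein that dissociates into a large volume of buffer has little chance to rebind, so a visible band could still be a small and variable share of what was originally bound. Securing the complexes before lysis addresses that risk directly.

Because YAP1 is held by other proteins, the technician should use a protein crosslinker that enters cells and can be reversed for blotting, such as DSP. It should be applied to rinsed dishes and quenched before scraping, with reducing agents withheld until the sample buffer.

Washout need not be equally severe in every laboratory, so the first experiment should include dishes without crosslinker, where a much weaker pellet band would point to extraction losses. Parallel cultures should be immunostained to see whether nuclear YAP1 follows the same trend as the blots. The product note can then rank the crosslinked samples, reporting differences within experimental variation as unresolved.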